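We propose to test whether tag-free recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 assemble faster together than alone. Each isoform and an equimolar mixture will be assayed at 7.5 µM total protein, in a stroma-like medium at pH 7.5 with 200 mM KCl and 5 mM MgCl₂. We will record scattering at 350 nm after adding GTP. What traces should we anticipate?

The standard objection, that a mixture wins simply by containing more protein, is met by your fixed total concentration. My concern is the choice of a medium for its resemblance to the proteins' home. Copying a compartment's pH and salt reproduces little else about it, and gives no assurance that a purified protein will remain soluble. In your medium I would expect high, erratic scattering before GTP, with little interpretable change afterwards. Any cooperation between the isoforms could be missed.

These two proteins aggregate at neutral pH and at elevated KCl. The evidence is qualitative and the cause unknown, but the stroma is a poor guide. Please specify alkaline purification and an assay buffer of 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, without sodium. With 5 mM GTP at 25 °C, expect each isoform to assemble after a lag. Confirm that filaments require GTP, then test whether mixing shortens that lag.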